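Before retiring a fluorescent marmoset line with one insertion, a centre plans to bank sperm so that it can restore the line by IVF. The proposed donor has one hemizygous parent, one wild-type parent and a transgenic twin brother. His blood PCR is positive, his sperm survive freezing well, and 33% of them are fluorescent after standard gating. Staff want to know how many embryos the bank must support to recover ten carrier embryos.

The transgenic twin is the crucial detail, because marmoset twins exchange blood stem cells before birth.

**1. Could this bank fail to preserve the line?**

Yes. The blood signal may be his brother's, and a non-carrier's sperm can fluoresce substantially. Evidence for such fluorescence is limited, so check his DNA before retiring any animals.

**2. How should the donor be qualified?**

Deplete blood-derived cells by culturing skin fibroblasts, freezing, thawing and reculturing for at least five days. Identically treated cells from a female with a male littermate should lack SRY. Require positive transgene PCR in both fibroblasts and sperm, using host-gene, positive and negative controls. Recheck ambiguous results on purified sperm.

**3. How many embryos are needed?**

If both tests are negative, expect no carriers and change donors. If both are positive, transmission is 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. One insertion means twenty embryos on average, plus a margin for chance and losses. The 33% reflects brightness relative to a gate and plays no part.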